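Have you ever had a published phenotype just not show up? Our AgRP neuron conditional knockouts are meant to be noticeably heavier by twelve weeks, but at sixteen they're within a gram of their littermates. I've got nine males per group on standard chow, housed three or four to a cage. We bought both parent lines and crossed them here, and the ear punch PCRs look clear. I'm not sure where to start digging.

It's a common problem, and I'd first check that the gene is really deleted, since ear genotyping only shows inheritance. Use in situ hybridization for the floxed exon with Agrp, or a validated antibody, in three mice per genotype. If deletion is patchy, breed flox/null.

Meanwhile, run a recombined-allele PCR on your ear DNA, controls included. Agrp-Cre can recombine early or in the germline, leaving your comparison compromised. If so, choose new breeders without that band.

Next, compare the paper's diet, housing, sex, background and exact alleles with yours, and ask the authors. Chow fat content and group housing can both hide weight effects, though nine per group should reveal a large one. Ask about Cre copy number too, since some knock-in drivers need two to delete well. Yours may not, so check by staining before switching, and include homozygous Cre-only controls.

If deletion is good, keep this cohort, measure fat mass and try eight weeks of high-fat diet.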